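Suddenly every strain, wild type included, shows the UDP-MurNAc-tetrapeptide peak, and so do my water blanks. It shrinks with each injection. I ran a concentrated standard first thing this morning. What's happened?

That's almost certainly carryover from this morning's concentrated standard. A peak that appears in water and shrinks with each injection is being washed out of the system, most likely from the needle, needle seat or injection valve. Your strains are probably fine.

Pause the samples and clean up in this order:

- Replace the needle wash and blank with fresh solutions in new vials, since the needle may have contaminated the old blank.
- Wash the needle, seat and loop repeatedly, switching the valve several times. This compound is very polar, so use a mostly aqueous wash, such as 5 to 10% methanol, followed by your usual stronger wash.
- Run three to five full-gradient blanks. Resume when the peak is undetectable or well below the smallest signal you need to measure.

If it lingers, run the gradient without an injection, bypassing the injector if you can. A clean trace points to the autosampler, where a worn rotor seal or needle seat may need replacing. A persistent peak points to the column or downstream tubing. Phosphorylated compounds cling to steel, so try flushing with 10 to 20 mM ammonium acetate, within the column's pH limits and with the flow diverted to waste. If that fails, replace the guard column and then try a spare column.

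Rerun everything injected after the standard, using fresh aliquots where possible. Don't try to rescue those runs by subtracting a blank, because the background changed with every injection. Start with a blank and a wild-type extract. If the blank is clean but the wild type still has the peak, that vial may have picked up some standard, so check a fresh extract.

Next time, dilute the standard to around the level in your samples, often 10 to 100 times weaker than a concentrated stock. Run standards from low to high, put the strongest at the end, and follow it with two or three blanks.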